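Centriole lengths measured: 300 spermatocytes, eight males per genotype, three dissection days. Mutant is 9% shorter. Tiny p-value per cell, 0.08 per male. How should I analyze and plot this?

Analyze this with the male as your experimental unit. Cells from one male aren't independent, so the per-cell p-value overstates the evidence. A 9% reduction at p = 0.08 is suggestive but inconclusive.

1. Check that stages match, because centrioles elongate during spermatocyte development. Apply the same staging criteria to both genotypes, ideally blind.
2. Average the centrioles within each cell, then the cells within each male, giving eight values per genotype.
3. Fit `length ~ genotype + day` to those means. Including day can improve precision, provided both genotypes were dissected on the same days. If cell counts are very uneven, use cell means with `length ~ genotype + day + (1|male)` in lmerTest, with unique male IDs. Choose before seeing the results.
4. Make a SuperPlot, with cells as faint dots and male means as large symbols colored by day. Overlay each genotype's mean and 95% confidence interval, calculated from males.
5. Report the difference in micrometers and percent, with its confidence interval, exact p-value, and numbers of cells, males and days.

If the conclusion matters, run an independent experiment with its size fixed beforehand. Your numbers suggest about 20 males per genotype for 80% power, or more if the true effect is smaller. Measuring 10 to 15 cells each is usually enough, since extra males help more than extra cells.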